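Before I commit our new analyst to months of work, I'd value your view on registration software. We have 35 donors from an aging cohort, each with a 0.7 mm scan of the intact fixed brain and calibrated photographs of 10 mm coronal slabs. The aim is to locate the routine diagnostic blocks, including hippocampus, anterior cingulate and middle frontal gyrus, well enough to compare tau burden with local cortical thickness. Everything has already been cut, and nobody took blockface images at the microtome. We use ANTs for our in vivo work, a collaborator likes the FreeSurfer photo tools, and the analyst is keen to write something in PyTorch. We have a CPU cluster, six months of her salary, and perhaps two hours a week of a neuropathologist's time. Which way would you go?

I'd use the FreeSurfer photo tools, with ANTs for local refinement. They were built for calibrated coronal slab photographs and run on CPUs. Custom PyTorch code could consume all six months without resolving your main uncertainty, which is where each section came from.

Spend the first month taking three donors all the way through. Reconstruct the slabs against each donor's MRI, then place sections using sulcal shape and sampling records. If 10 mm slabs reconstruct poorly, choose each MRI plane manually in Freeview and register in 2D with ANTs. Check the cingulate closely, since the fissure can open or close and the hemispheres may slide front to back during cutting. If both sides won't align at once, fit each with its own 3D mask and blend the transforms. Sulcal patterns that still differ suggest wrong depth, which needs through-plane and in-plane adjustment together. Test thickness measurement in this pilot too, because fixed tissue contrast can defeat standard recon-all. The hippocampus needs separate treatment, such as HippUnfold with manual checks.

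Without blockface images, expect several millimeters of depth uncertainty. Average thickness over a matching cortical patch, then shift it through the slab's depth to see whether the tau association holds. Where a block can't be located, use its anatomical parcel and flag it.

Allow three months for processing and two for analysis. Use the neuropathologist to verify placements, blind to thickness values: 105 blocks at ten minutes each takes about nine weeks of their available time. If the analyst wants a PyTorch project, tau quantification is a better outlet.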